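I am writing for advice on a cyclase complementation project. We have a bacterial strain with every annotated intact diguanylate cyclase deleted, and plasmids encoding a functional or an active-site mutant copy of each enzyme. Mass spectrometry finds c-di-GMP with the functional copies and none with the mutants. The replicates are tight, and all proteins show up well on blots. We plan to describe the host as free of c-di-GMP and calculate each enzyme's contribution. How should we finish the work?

Each extract reflects the host's own synthesis and degradation, plus any change caused by the plasmid's protein. The host may still have working cyclases, and a dead enzyme can drive even a near-wild-type pool below detection. It might pair with surviving enzymes or stimulate degradation, but the mechanism is unknown. Good blots and tight replicates exclude neither possibility. Support comes from one strain and findings elsewhere are mixed, so find out what yours does.

1. Measure the deletion strain with empty vector, because this is the baseline and your mutants cannot supply it. In the same run, include wild type with empty vector and all functional and mutant add-backs. Keep inducer, antibiotics and growth phase equal.

2. Calculate functional minus empty vector for each enzyme's net contribution, and mutant minus empty vector for the dead protein's effect. Functional minus mutant tests dependence on catalysis but may exaggerate the rise. Use these controls for phenotypes too.

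3. Record nondetects as upper bounds. If only the mutant is undetectable, its fold reduction is at least the baseline divided by the detection limit, which could be a modest number.

4. If the host retains a pool, examine its cyclase pseudogenes for intact catalytic domains beyond a premature stop or frameshift, and for alternative start codons nearby. Restart or readthrough may produce active protein.

5. Express each candidate through to the position of its intact ortholog's stop codon, tagging both ends to reveal fragments. Compare c-di-GMP with empty vector and with a version lacking the catalytic domain.

6. Delete positive candidates from your host and compare each new strain with its immediate parent, since overexpression only establishes capability.

7. Verify with a riboswitch reporter across times and conditions.

Until step 1 is done, say that the enzymes produce c-di-GMP and the baseline is undetermined. If that control also gives no signal, write "no detectable accumulation under these conditions" and state the limit.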